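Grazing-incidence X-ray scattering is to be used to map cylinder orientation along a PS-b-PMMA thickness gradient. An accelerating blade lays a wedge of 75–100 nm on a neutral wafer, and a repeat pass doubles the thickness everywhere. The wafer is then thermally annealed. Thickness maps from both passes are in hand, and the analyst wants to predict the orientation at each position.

Start with deposition. At position x, the total thickness is H(x) = h₁(x) + h₂(x). When each pass adds what it would deposit alone, the lower coat has probably survived, leaving a buried boundary.

Heating starts two processes. Domains form in a time t_order through local chain motion, while mixing erases the layering in a time t_mix. Once domains exist, they slow diffusion and lengthen t_mix.

If t_order is shorter than t_mix, orientation is selected while the relevant thicknesses are still h₁ and h₂. Reorienting established domains is slow, so that choice can persist. A prediction using H alone misses this history.

The procedure follows directly. Map orientation on an annealed one-pass wedge, look up h₁ and h₂ at each position, and consider how those structures meet. Two vertical layers are expected to register and fuse.

The ordering of these timescales is inferred, and a buried boundary may favor another orientation. Compare scattering with single coats of thickness H quenched at about 5, 60, 300 and 1200 seconds, and confirm continuity in cross-sections.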